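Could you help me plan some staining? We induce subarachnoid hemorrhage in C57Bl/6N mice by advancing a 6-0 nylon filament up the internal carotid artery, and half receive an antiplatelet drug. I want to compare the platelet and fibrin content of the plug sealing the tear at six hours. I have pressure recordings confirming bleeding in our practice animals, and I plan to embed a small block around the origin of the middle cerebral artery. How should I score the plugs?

Secure the tear first, or you may score clot that merely spread there. In C57Bl/6 mice, the filament usually appears to exit the proximal intracranial internal carotid artery, short of your block. The artery bends sharply just inside the skull, where a stiff filament probably continues straight.

Evidence is limited and sites vary, so map yours in freshly euthanized pilots. Advance your filament about 2 mm beyond resistance and leave it in place. Remove the calvarium, ease the brain back and record the exit, cutting the filament before removing the brain.

In study mice, cut the artery flush with the carotid canal's inner opening under direct vision. Cut distally beyond the bifurcation, keeping a middle cerebral stump and the proximal anterior cerebral artery. Section from the proximal end until you find a breach with intact vessel on both sides. If it is missing or touches the edge, examine the stump in the skull base.

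Then measure platelet and fibrin area fractions, blinded to treatment, only in plugs continuous with a confirmed breach.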